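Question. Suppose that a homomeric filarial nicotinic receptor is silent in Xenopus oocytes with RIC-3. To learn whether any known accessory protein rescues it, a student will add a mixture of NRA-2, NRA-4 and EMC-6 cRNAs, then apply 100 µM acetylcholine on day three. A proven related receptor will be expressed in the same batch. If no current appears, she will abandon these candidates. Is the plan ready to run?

Model answer. Poor oocytes are the obvious worry, but the proven receptor would expose a bad batch.

The weakness is that one mixture will deliver the verdict on all its ingredients. That works only if no ingredient can cancel another's benefit, and components acting on a shared process may obstruct each other or compete for resources.

Here, several overexpressed helpers may disturb receptor assembly, or their RNAs may compete for translation. The mechanism is unsettled, but the error would be a false negative, and she could discard the very protein she needs.

Accessory proteins are not additive in oocytes: helpers that rescue separately can give little or no current together. She should keep receptor plus RIC-3 as a baseline and add NRA-2, NRA-4 and EMC-6 in three separate groups, using 12.5 ng of each cRNA in 50 nL. She should record 12 to 15 oocytes per group on the same day and confirm the winner in another batch. A combination is worth keeping only if it then beats that best single addition.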